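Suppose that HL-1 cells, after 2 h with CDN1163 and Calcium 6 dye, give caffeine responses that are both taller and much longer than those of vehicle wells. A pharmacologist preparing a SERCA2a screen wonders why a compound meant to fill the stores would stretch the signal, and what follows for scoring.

The stretching is real: half-decay climbs with dose from seconds to nearly a minute. Its cause is unsettled. Fluorescence falls when Ca²⁺ removal outpaces release, so either slower Na⁺/Ca²⁺ exchange or SERCA refilling stores that keep draining through caffeine-opened RyR2 could sustain it.

In either case, height cannot describe duration, so each trace needs two numbers. Calculate A = peak − baseline, then time the fall from the peak to baseline + A/2. CDN1163 is a clean 100% standard only where that time stays near vehicle's. Therefore, report A divided by vehicle A, with half-decay beside it.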